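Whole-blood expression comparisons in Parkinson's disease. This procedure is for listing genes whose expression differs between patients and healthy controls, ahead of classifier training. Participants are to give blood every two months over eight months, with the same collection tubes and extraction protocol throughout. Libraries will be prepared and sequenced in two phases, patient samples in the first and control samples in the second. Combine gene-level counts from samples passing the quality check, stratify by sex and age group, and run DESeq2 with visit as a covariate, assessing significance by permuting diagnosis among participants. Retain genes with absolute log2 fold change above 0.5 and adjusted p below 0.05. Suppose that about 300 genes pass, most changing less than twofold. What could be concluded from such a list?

Your patients all go through one library preparation and sequencing phase, and your controls through another. Each gene's measured difference is therefore the disease effect plus the phase effect, so the question is whether the phase effect could be big enough to fill your list.

A log2 change of 0.5 is only about 1.4-fold. Parkinson's effects in whole blood are generally modest, often tens of percent. Changes in reagent lots, globin or ribosomal depletion, amplification and storage time can shift susceptible genes by a similar amount, sometimes twofold. Among roughly 15,000 expressed genes, just 2% crossing your threshold would supply all 300. As a rough illustration, gene-specific phase effects with a standard deviation of 0.2 log2 units would put nearly 200 beyond it with no disease effect at all. Identical tubes and extraction don't cover these later steps, and DESeq2's normalization corrects overall depth while leaving shifts related to GC content or transcript length.

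Your five or so visits reduce random noise, but every visit carries the same phase offset. Permuting by participant properly handles the repeated sampling, yet shuffling diagnosis also breaks its link with phase, so a technical difference will look convincingly significant. You can't add phase as a covariate either, because it is identical to diagnosis.

You could conclude only that these genes differ between the two separately processed sets. Some may reflect Parkinson's, but many or all could be technical, and a classifier could cross-validate very well by recognizing the phase. Randomize patients and controls across both phases and all preparation plates, include shared reference RNA, and model batch. If sequencing is already done, prepare fresh libraries from a balanced subset together and see which differences persist before training. Resequencing the existing libraries would leave the preparation bias in place.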